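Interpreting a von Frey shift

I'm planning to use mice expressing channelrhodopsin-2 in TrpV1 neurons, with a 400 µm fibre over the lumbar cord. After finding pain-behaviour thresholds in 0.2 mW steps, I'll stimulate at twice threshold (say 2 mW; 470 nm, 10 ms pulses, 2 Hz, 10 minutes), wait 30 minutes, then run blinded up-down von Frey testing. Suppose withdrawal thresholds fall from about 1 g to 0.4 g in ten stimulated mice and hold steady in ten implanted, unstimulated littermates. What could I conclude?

Your groups differ in light exposure as well as channel activation, so it is worth following where the light goes. Taking 2 mW at the tip, a 400 µm fibre delivers about 16 mW/mm² during a pulse. Some scatters away in the dura and white matter, a little activates channelrhodopsin in superficial afferents, and most of what is absorbed becomes heat. At a 2% duty cycle, however, average power is only 40 µW, or 24 mJ over ten minutes. Conduction and blood flow should keep warming to roughly a tenth of a degree or less, whereas heat activation or injury would need several degrees. Photochemical irritation is also unlikely at this dose. Illuminated opsin-negative mice would confirm that formally, but I would expect no shift.

The evoked spikes then travel into the dorsal horn and can also run backwards towards the skin, releasing peptides there. Both routes are consequences of activating the targeted afferents, but paw withdrawal cannot tell you where sensitisation arose. The channels close within tens of milliseconds, so direct optical drive is long gone when you test at 30 minutes. Finally, the steady littermates and blinded scoring make the implant, repeated filament testing and observer expectation poor explanations for the final number.

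You could conclude that ten minutes of low-frequency activation of the channelrhodopsin-expressing TrpV1 afferents is sufficient to produce mechanical hypersensitivity that outlasts stimulation by at least 30 minutes, with thresholds falling about 60%. This fits central sensitisation, although it does not establish the site or show that these same neurons carry the von Frey response.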